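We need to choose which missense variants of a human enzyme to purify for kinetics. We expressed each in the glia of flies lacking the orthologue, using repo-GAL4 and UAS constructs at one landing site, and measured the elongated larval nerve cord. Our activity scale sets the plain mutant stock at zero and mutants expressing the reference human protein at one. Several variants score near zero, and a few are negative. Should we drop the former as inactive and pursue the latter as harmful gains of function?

Reset your zero by measuring mutants that carry repo-GAL4 without any enzyme construct. Every variant larva has this driver, a lethal insertion in the glial differentiation gene repo, while your present baseline lacks it. One copy can add nearly half again to an elongated cord. If that happens here, a variant scoring zero has substantial activity, and a negative one may simply be weak or inactive.

Raise the new group alongside the variants and reference, with the same driver chromosome and reporter and no Tubby balancer. Using mean lengths D for driver-only mutants, V for a variant, and R for the reference, calculate

relative rescue = (D − V)/(D − R).

Obtain confidence intervals by resampling larvae within each group. Call a variant inactive in this assay only if its interval lies tightly around zero. Consider a harmful gain only if its cords are clearly longer than D. Intermediate scores may partly reflect correction of the driver's contribution.

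Evidence for the enhancement is limited, so include plain mutants too. If they match D within a narrow interval, your old scale stands. Otherwise, choose proteins from the new scores.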